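A test that treats every candidate identically favours those that happen to like its conditions. Consider pectate lyases, enzymes that digest plant cell walls. Some work best in acid and others in alkali, so when all are injected into leaves in one buffer, an excellent enzyme can seem almost inert.

Software can suffer in the same way. Programs that rebuild transcripts from short sequencing reads differ in how much cleaning those reads need. Light trimming suits Trinity but costs SOAPdenovo-Trans many genes, probably through remaining errors or adapters. With both enzymes and programs, a poor score may say more about the setting than the candidate.

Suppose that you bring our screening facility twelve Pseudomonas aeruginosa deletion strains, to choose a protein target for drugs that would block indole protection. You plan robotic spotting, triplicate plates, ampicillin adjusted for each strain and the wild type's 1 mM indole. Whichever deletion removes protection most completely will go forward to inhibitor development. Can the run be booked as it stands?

We would ask you to revise it, because twelve different candidates inherit one concentration, and those it suits least will score lowest. Indole here corresponds to the buffer or the trimming. Since you are selecting the lowest scorer, the error could put the wrong target first. You might develop an inhibitor that merely changes how much indole the bacteria need.

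Mutants that appear unprotected at the wild type's dose can be protected below or above it. The evidence is qualitative, so each shift must be measured. Keep the adjusted ampicillin, and book 0, 0.1, 0.25, 0.5 and 1 mM indole for every strain, with matching antibiotic-free plates. We will enclose the concentrations separately, since indole vapour protects, and read at 24 hours. Give nonresponders 0.05 and, if tolerated, 2 mM, plus neighbouring ampicillin doses. Rank targets on whole curves, and label one as required only when its curve is flat and complementation restores protection.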